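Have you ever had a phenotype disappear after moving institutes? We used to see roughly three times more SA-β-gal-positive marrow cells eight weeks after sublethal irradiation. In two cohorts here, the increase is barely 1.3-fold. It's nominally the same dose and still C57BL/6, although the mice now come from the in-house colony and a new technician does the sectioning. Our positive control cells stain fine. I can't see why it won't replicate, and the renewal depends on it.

My first suspect would be the irradiation, because the same nominal dose can have different effects with a new source, filtration, dose rate or holder, especially between caesium and X-rays. Ask your physicist for dosimetry in a mouse phantom, and compare blood counts at three to seven days with any old records.

Next is tissue handling. Control cells test the stain but bypass fixation, decalcification and storage of bone, all of which can destroy enzyme activity. Go through a run with the technician, aiming for about four hours of cold fixation, cold EDTA and freshly cut cryosections stained at pH 6.0.

Third is the colony, since substrain (6J versus 6N), age, sex and health status can shift the baseline or response.

Your raw percentages are the quickest clue. Higher sham values suggest the colony or background staining, lower irradiated values alone suggest dose, and a fall in both suggests processing. Rescore old and new images together, blind, to exclude scoring drift. Compare marrow fat too, since adipocytes can carry much of the SA-β-gal in injured marrow, though that's uncertain after irradiation. If the new sections have less, co-stain for perilipin and score adipocytes and stroma separately.

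Since the renewal is at stake, I'd start one cohort as soon as dosimetry is done, comparing original-vendor and in-house mice, sham and irradiated, with five per group. Process one femur yourself the old way and give the technician the other. Save tibias for p16 and p21 qPCR on sorted stroma, so you have a separate readout if SA-β-gal stays weak. Sorting loses most adipocytes, so it can't tell you which cells were blue.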